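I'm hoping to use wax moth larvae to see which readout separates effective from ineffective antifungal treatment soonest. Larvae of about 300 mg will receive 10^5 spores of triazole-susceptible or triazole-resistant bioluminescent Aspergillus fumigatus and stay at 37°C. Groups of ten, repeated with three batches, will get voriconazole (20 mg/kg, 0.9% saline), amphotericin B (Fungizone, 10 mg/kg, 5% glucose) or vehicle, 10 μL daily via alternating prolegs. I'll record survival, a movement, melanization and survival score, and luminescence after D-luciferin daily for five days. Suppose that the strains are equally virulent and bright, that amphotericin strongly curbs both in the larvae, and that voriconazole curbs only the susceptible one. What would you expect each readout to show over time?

I'd expect luminescence to separate the groups first, at roughly days 1–2, the health score at around days 2–3, and survival last, at around days 3–5. Light should climb in both vehicle groups and in resistant infections given voriconazole, followed by melanization, sluggishness and deaths. Both amphotericin groups and susceptible infections given voriconazole should stay dimmer and healthier, and mostly survive longer.

That order makes sense because light follows living fungus, whereas the score needs tissue damage to accumulate, and death comes later still.

Could the daily injections themselves make the larvae ill enough to blur this? Each dose is only about 6 μg of voriconazole or 3 μg of amphotericin, in a range larvae generally tolerate, and 10 μL of saline or glucose is routine. The vehicle groups share the needle injury, and both strains get identical voriconazole exposure, so toxicity couldn't explain a difference between them. Repeated handling may cost a little health across all groups, but that should be small beside uncontrolled aspergillosis. Imaging is your best early readout.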